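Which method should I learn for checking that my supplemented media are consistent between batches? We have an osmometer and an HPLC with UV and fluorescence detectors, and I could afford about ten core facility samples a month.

Learn reversed-phase HPLC for the supplements you add, since osmolality catches gross mixing errors but misses a degraded or omitted minor ingredient. For amino acids, use a C18 column with OPA derivatization and fluorescence detection (about 340 nm excitation, 450 nm emission), adding FMOC for proline. Keto acids need OPD or DMB derivatization instead, while many vitamins can be read directly by UV.

Remove any protein, then run each batch in duplicate with a five-point curve, an internal standard (norvaline for amino acids) and an aliquot of a good batch kept at -80 °C. Agreement within 10% is a sensible starting limit. Record pH and osmolality too.

Save the core samples for LC-MS on unexplained peaks, or batches that pass but grow cells poorly.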